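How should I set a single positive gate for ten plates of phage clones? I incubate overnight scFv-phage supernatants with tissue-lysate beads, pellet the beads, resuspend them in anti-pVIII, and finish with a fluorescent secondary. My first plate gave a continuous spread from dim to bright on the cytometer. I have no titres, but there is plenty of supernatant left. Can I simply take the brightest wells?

Revisit the staining before choosing a gate. Your brightest wells may just contain the most phage, because particles that adhere nonspecifically get labelled too. Even pelleting before the primary can make background climb with titre.

Try pipetting anti-pVIII, at 1 µg/mL, into the undisturbed overnight mixture. Give it an hour of shaking at room temperature, then pellet, wash once in PBS and apply secondary at about 4 µg/mL. The suspended phage are thought to act as a sink for spare antibody, which can level the background while leaving binders detectable.

That explanation is unconfirmed and experience is limited to one system, so check it yourself. Stain phage without scFv at 10^8, 10^9 and 10^10/mL both ways, ideally alongside a known binder, and keep the procedure with the flattest, tightest baseline. Recheck if you ever increase the primary.

Now you can use one gate. Divide each well's geometric mean by the average over those controls, and take two as an arbitrary minimum. These are only candidates until you have titred them, sequenced them and stained tissue.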